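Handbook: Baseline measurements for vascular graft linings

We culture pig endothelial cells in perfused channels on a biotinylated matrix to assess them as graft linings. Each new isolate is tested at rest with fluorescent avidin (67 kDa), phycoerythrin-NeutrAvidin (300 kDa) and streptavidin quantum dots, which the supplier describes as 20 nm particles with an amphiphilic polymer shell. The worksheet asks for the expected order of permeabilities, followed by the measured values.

The polymer shell is the detail to notice. Streptavidin dots coated this way appear to pass through endothelial cell bodies, although the shell's role is unproven.

1. Enter dots first, avidin second and the phycoerythrin conjugate last. Junctions sieve the two proteins by size, but a path through cells offers far more area. Dots may reach about four times avidin's value, so placing them last could be a tenfold error.
2. Measure P = (dI/dt)(V/A)/I₀. Here dI/dt is the slope of deposited signal, I₀ is the same segment's luminal signal, and V/A is channel volume over wall area. The slope gives flux because bound tracer accumulates.
3. Compare deposits with cell outlines, since the prediction rests on rat cells and one dot formulation. Diffuse signal with dark nuclei supports a cellular route, whereas border lines indicate junctions.
4. Label the dot value "apparent" until the signal survives cell removal, because dots held in cytoplasm look similar.
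5. Grade the lining's junctions with the proteins, as dots can accumulate quickly even when junctions are tight.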